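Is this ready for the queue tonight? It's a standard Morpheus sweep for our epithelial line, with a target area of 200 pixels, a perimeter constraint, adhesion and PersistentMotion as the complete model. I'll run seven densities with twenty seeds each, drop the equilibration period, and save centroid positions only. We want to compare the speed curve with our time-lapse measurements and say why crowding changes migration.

Too few repeats would be the usual complaint, and twenty seeds per density should meet it. But you are reducing each extended object to a point without ensuring that it remains one object. Things that are pushed together and allowed to break can mingle where they should collide, and a record of their centres conceals it.

Neither of your size constraints forbids a cell from splitting. Dense cultures could thus appear too mobile, consistently across all twenty seeds, and you might credit collective behaviour. PersistentMotion can give a speed-up with crowding that becomes a slowdown when cells are kept connected, most likely because the unconstrained cells pass through each other in fragments.

Make two changes before submitting. Save cell-label images, so that you can watch individually coloured cells and plot the share that are fragmented at each density. Also queue a matching sweep that differs only by ConnectivityConstraint, including isolated cells to see whether propulsion needs recalibrating. When the runs finish, compare persistence time as well as speed, since the artefact can raise speed alone. If the constraint removes both the fragments and the speed-up, don't offer that speed-up as an explanation of your movies.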